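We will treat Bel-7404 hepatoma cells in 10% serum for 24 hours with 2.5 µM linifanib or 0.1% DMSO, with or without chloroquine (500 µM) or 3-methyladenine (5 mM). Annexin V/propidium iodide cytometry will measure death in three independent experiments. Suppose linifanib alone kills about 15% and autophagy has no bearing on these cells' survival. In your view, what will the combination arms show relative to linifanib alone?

If autophagy has no bearing on survival and the inhibitors did nothing else, both combinations would stay near 15% death. That expectation depends on whether their other effects are small at these doses.

For chloroquine, they are not. Autophagy is usually blocked with about 10–50 µM, so 500 µM is at least ten times the working concentration. Chloroquine is a weak base that accumulates in lysosomes, and 24 hours at this dose should damage lysosomal membranes and mitochondria enough to kill many, probably most, of the cells whether or not they need autophagy.

The 5 mM dose of 3-methyladenine is conventional. It can also inhibit class I PI3K and reduce Akt survival signalling, so it may add some death, although the amount cannot be predicted confidently and should be much smaller.

Your inhibitor-only arms will expose this, since chloroquine with DMSO should be almost as lethal as chloroquine with linifanib. They cannot rescue the comparison, however, if few cells remain to be killed. Titrate chloroquine to the lowest dose that blocks LC3-II turnover with little death on its own, and check any sensitisation with ATG5 or ATG7 knockdown.

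As designed, expect linifanib plus 3-methyladenine to give similar or modestly higher death than linifanib alone, and linifanib plus chloroquine to give far more than 15%, possibly approaching complete killing. That would resemble the loss of protective autophagy, but it would be chloroquine toxicity.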